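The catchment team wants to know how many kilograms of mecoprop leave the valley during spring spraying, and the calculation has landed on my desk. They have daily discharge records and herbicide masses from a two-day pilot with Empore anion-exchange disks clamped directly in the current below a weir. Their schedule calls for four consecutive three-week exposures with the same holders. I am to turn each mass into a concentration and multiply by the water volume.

My load estimate needs disks that come back fit to extract. Bare ones can start breaking down after roughly a week in fast water, so they suit only screening over one to four days. That lifetime is uncertain, and spares would show ours. I will add 0.2 µm polyethersulfone membranes and calibrate the covered sampling rate, Rs. Even then, some herbicides get halfway to equilibrium in six days. I will therefore replace samplers while mecoprop uptake is still linear, because otherwise concentration, calculated as mass/(Rs × days), will understate the load.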